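When you identify which cells rhinovirus C infects in primary human airway cultures, it is unsafe to score every cell without an apical tuft of acetylated α-tubulin as non-ciliated. At 12 hours, viral double-stranded RNA (dsRNA) lies mainly in cells positive for the ciliated-lineage marker FOXJ1, and only some of them show cilia. Infected cells can have dispersed rather than apical tubulin. This pattern rests on images rather than counts, and results differ between labs, so check it in your own cultures.

Assign lineage by FOXJ1, which captures most infected cells, and record cilia separately. For a workable stain, fix infected and mock cultures in 4% paraformaldehyde for 15 minutes, quench in 25 mM ammonium chloride for 10, permeabilize in 0.2% Triton-X for 15, and block in 10% serum for 10. Incubate overnight at 4°C with anti-dsRNA J2 (IgG2a, 1:1000) and anti-FOXJ1 2A5 (IgG1, 1:200), then for 2 hours with isotype-specific secondaries (1:200). Add A647-conjugated anti-acetylated α-tubulin 6-11B-1 (1:50) last, followed by Hoechst. Collect confocal stacks at 1 µm steps, and use orthogonal views to place each signal within its cell.

FOXJ1 is a nuclear transcription factor that drives motile ciliogenesis and appears before cilia do. In these cultures, infection changes FOXJ1 and total acetylated α-tubulin levels little. One possible explanation for the missing tufts is that infection moves tubulin away from the apex of previously ciliated cells. Alternatively, some untufted cells may be immature and never have had cilia. FOXJ1 identifies the lineage either way, but a missing tuft alone does not establish viral damage.

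To check, score the same dsRNA-positive cells for both FOXJ1 and tufts. Untufted, FOXJ1-positive cells are the ones that tuft scoring misses, while many tufted, FOXJ1-negative cells mean you need another lineage marker.

The pattern applies to RV-C15 at 12 hours and 34°C in tracheobronchial air-liquid interface cultures from donors without lung disease. Tuft staining remains valid for mature, uninfected ciliated cells. For other rhinoviruses, lower doses, later times, nasal or asthmatic cultures, and tissue in vivo, assume neither that tufts persist nor that they disappear.

By default, stain for both markers alongside matched mocks, assign lineage by FOXJ1, and report cilia as a separate feature.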